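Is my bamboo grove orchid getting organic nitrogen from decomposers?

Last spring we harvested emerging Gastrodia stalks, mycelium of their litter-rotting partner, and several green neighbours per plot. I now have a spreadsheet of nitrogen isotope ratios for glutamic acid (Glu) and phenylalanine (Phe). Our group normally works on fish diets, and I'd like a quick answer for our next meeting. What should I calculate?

Best answer: A quick run through your fish workflow could wrongly label this orchid an autotroph. It assumes Phe passes unchanged from food to consumer, whereas mycoheterotrophs can shift Phe upward by around 10–20‰ and Glu scarcely at all.

Instead, give Glu and Phe two columns each: orchid minus average plot neighbour, and orchid minus mycelium. Look for both neighbour contrasts to be positive beyond background variation, and for Phe to dominate the mycelium contrast. Together, those support fungal organic nitrogen uptake. Fungal comparisons remain scarce, so let your mycelium test that expectation.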